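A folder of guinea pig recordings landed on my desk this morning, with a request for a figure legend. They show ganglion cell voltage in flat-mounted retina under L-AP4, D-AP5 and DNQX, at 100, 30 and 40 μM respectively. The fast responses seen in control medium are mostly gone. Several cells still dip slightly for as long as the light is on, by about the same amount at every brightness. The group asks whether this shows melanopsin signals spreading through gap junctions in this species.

The direction and the indifference to brightness both bother me. Melanopsin should produce a slow depolarization that strengthens with intensity. These dips look more like light switching off leftover excitation. In mice, that can happen with this much DNQX, apparently because GluK1 kainate receptors in the OFF pathway remain partly available. Losing the fast responses does not rule it out, and neither would quiet population spiking.

Even in mice the findings are inconsistent across labs, so we must test guinea pig directly. The decisive addition is 1 μM ACET, which antagonizes GluK1.

I will request recordings that progress from control to L-AP4, to the full mixture, to the mixture plus ACET, alongside time-matched cells without ACET. Each stage needs 15-second steps across roughly 11 to 13.5 log photons/cm²/s. I will compare the closing five seconds of the lower envelope with baseline, then look for offset bursts.

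If ACET largely erases the dips, I will attribute them to OFF leakage. Until then, my legend will describe a residual hyperpolarization of undetermined origin.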